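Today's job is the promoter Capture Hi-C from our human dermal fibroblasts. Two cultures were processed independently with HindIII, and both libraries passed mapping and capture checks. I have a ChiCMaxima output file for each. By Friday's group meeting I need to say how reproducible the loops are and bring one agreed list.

Identical fragments would be too strict a test, because sparse counts make summits wander. I'd expect under 10% agreement even from good cultures. Switching to GOTHiC might give 50% without improving the loops.

Instead I'll plot how far each call lies from the other culture's closest call for that bait, set a cutoff accordingly, probably 20 kb, and keep calls matched within it. Other groups' experience varies, so I'll compare both matching rules and inspect overlaid profiles. On Friday I must explain that these matches locate neighborhoods, leaving individual enhancers unresolved.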